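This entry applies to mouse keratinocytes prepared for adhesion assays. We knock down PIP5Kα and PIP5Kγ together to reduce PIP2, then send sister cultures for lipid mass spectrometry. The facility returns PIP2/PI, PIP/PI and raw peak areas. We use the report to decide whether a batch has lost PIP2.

These ratios arise from two changeable pools. Double knockdown can lower PI in viable cells, concealing PIP2 loss and imitating PIP buildup.

1. Compare PI/internal standard across equally seeded, counted cultures, because keratinocytes may or may not respond this way.
2. Before inferring compensation, require a confidence interval excluding consequential PI shifts, because precise ratios can be biased.
3. If PI shifts, normalize standard-corrected lipids to protein. Mark unresolved batches undetermined, since noise can hide depletion.
4. Switch to a 30-minute pan-PIP5K inhibitor titration and recheck PI, which has less time to change.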